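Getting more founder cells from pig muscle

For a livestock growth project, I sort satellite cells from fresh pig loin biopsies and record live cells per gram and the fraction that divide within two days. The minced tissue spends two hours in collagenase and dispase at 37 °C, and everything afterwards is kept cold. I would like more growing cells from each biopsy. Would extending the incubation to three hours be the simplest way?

A longer incubation may dissolve more tissue while leaving you fewer useful cells. In mouse muscle, digestion itself stimulates the stress kinases p38 and JNK, which lowers stem cell survival before culture starts. Your cold steps begin too late to prevent this. Pig cells may well respond similarly, but treat that as an extrapolation to check.

Divide a biopsy at collection. Give one half DMSO only, and give the other freshly added SB202190 (10 µM, for p38) and SP600125 (2.5 µM, for JNK). Keep both drugs present all the way into the sorter's collection tube, dropping to one-tenth strength only in the harvest buffer and washes. Digest each half for 20 minutes, transfer the liquid above the settled pieces into ice-cold buffer with the matching additives, and digest the pieces afresh for another 20. Pool the two fractions and sort with gates validated for pig.

Then compare viability, yield and division at 48 hours. If your enzymes free too few cells in 40 minutes, try a series of times and adopt the shortest that supplies enough.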